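When does "off" really mean off? In magnetic resonance imaging of faint deuterium signals, room lights can add radio noise even when dark, probably because their power supplies stay energised. Flicking the wall switch then changes little, and the lighting seems innocent. The proper reference is the circuit cut at its breaker. In general, disabling a thing's most obvious output need not stop its other effects.

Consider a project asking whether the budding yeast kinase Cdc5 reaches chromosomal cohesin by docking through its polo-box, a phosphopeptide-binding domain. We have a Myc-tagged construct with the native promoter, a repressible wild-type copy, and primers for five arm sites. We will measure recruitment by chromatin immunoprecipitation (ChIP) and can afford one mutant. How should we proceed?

A single mutant must represent the complete absence of an activity. Anything it retains will appear in both halves of the comparison and seem independent of that activity. The customary choice, H641A/K643M, resembles the wall switch. It removes the phosphate-contacting pincer and cripples peptide binding in vitro, yet leaves roughly 50–70% of the ChIP signal, making docking look partly unnecessary. The untouched peptide-binding cleft may be responsible.

The nearest thing to a breaker is an allele that alters this cleft. Choose W517F/V518A/L530A, which nearly eliminates recruitment to cohesin. Because it cannot support growth, arrest cells in G1, repress the wild-type copy for about 30 minutes, and release into a G2/M arrest under continued repression. Unlike a breaker, a mutation can destabilise the whole apparatus, so check protein levels. Then calculate (mutant − untagged)/(wild type − untagged) from the ChIP/input values at each site.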